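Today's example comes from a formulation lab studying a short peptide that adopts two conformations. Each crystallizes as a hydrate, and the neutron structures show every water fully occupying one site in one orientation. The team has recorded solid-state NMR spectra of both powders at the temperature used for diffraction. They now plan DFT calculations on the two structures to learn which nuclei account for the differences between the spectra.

The usual approach is to include the neighboring waters, and its weakness appears when they come from a few snapshots of a liquid. Each snapshot freezes an arbitrary arrangement, and the resulting scatter can wash out the contrast between conformations. With five solution snapshots per state, you would use a continuum alone.

But look at where these waters sit. Each has one site and one orientation, repeated throughout the crystal. The spectrometer sees that same arrangement, so there is no random sampling to worry about. Deleting the waters would remove real hydrogen bonds.

So we proceed normally. Keep the complete unit cells, relax both structures by the same protocol, and calculate periodic shieldings with GIPAW. Subtract each shielding from the reference shielding and add the reference's shift. Then compare the forms nucleus by nucleus, looking for differences larger than both the linewidth and the expected calculation error.

Labs have had mixed success with modeling water, so check for yourselves that the predicted differences match the two measured spectra in sign and rough size.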